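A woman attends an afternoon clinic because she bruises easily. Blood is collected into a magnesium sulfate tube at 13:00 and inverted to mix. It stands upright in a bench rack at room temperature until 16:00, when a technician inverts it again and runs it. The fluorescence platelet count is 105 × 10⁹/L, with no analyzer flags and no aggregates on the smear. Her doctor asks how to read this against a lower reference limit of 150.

**Question 1. When can a three-hour wait make a platelet count misleadingly low?**

It can do so when platelets clump in the tube. Continuous gentle rotation for that long costs roughly a third of the count in magnesium sulfate, and about as much in citrate. Citrate also loses around a sixth without any agitation. Fluorescence counting cannot restore the missing platelets.

**Question 2. Does that apply to this specimen?**

It does not, because the tube stood in a rack. Counts in magnesium sulfate are essentially stable for three hours when the tube is upright and still. Brief inversion at collection and before analysis is the correct handling.

**Question 3. What should the doctor be told?**

Report 105 × 10⁹/L as measured, indicating mild thrombocytopenia that merits the usual clinical assessment. The citrate dilution factor does not apply, and no allowance for storage is needed. Assuming that a third had been lost would raise the figure to nearly 160 and wrongly suggest that her count was normal.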